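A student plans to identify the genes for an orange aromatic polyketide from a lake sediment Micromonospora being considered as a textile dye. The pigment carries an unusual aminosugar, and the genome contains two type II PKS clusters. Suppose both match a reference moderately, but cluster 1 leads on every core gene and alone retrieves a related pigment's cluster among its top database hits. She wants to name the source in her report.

**What would a quick verdict for cluster 1 get wrong?**

It would treat resemblance as proof of production. In Streptomyces, a real griseusin cluster can trail on every core gene while only its rival retrieves a structural relative's cluster as a top hit. That knowledge comes from another genus, but it is reason to keep both Micromonospora candidates.

**What could she try for a better starting hypothesis?**

She can run tblastn across the genome with characterized enzymes for the aminosugar. If the best hits sit with just one complete minimal PKS (ketosynthase, chain length factor and acyl carrier protein), her working guess is that this cluster makes the entire pigment. Sugar genes shared by both would not separate them.

**How should she decide?**

Because findings vary among laboratories, she needs evidence from her own isolate. She should measure each ketosynthase transcript by RT-qPCR in matched pigmented and unpigmented cultures. She should then report a cluster that alone rises with pigment as the likely source and select it for knockout and complementation.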